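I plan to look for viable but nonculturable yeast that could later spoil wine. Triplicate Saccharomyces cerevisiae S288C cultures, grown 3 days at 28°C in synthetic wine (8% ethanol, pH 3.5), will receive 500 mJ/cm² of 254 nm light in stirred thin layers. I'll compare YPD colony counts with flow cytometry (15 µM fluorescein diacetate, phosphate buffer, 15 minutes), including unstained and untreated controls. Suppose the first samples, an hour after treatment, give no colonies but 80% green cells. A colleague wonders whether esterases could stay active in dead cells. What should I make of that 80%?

Your colleague's concern turns on how the treatment kills. Fluorescein diacetate makes a cell green if esterases cleave it and the membrane retains the fluorescein. Neither requires the ability to divide. Heat usually destroys both properties, but 254 nm light acts mainly by forming pyrimidine dimers in DNA, and inactivating bulk enzymes or opening membranes generally takes much higher doses. Your 500 mJ/cm² is enough to reduce yeast colony formation by several logs if it reaches the cells, yet should leave much of that machinery working an hour later. To explain your result, most lethally damaged cells would need to stay stainable for just that hour, which is what I would expect. Unstained and untreated controls cannot expose this, and a heat-killed control would give false reassurance.

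The other possibility is that some cells are repairable but missed on YPD. Yeast has photolyase and excision repair, so visible light or holding in liquid can rescue some irradiated cells. At this dose, rescue of anything approaching 80% is very unlikely. A rare survivor could still matter for spoilage, especially if the medium or clumps shielded it, and an empty plate only puts survivors below your detection limit.

I would read the 80% as cells retaining esterase activity and reasonably intact membranes, most of them probably irreversibly unable to reproduce. It does not establish a viable but nonculturable population or a spoilage risk. Follow staining over days to a couple of weeks, expecting it to fade, although persistence alone would not prove viability. The deciding test is recovery: hold samples in light and darkness, plate larger volumes by filtration, and run dilution-to-extinction cultures in fresh medium and synthetic wine. Only recovery beyond what the remaining culturable cells could explain would support your interpretation.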